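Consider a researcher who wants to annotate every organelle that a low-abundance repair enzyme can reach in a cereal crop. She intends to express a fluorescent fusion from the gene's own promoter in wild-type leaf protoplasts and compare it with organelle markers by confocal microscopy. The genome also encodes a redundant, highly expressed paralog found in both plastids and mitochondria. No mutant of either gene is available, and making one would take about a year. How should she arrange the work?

A native-promoter fusion in wild type gives the predominant location but can omit a whole compartment. In Arabidopsis leaf protoplasts, BOLA1-GFP appears only in plastids until its more abundant paralog is knocked out or a strong promoter drives it. Mitochondria then become visible. Most likely they always contain a trace, though the knockout might instead divert the protein and overexpression might make it overflow into them.

The cereal enzyme should be checked for similar behavior. Ordinarily one images the native-promoter fusion in wild-type and paralog-knockout protoplasts at matched settings, with a strong-promoter fusion in wild type as a second test. Here the knockout would cost a year, so the strong promoter comes first.

She should include tagged paralog as a positive control, set background from cells given only mitochondrial dye, and expose for the faint compartment. She should then score single sections and record the fraction of positive cells. Calling an added location normal requires finding the enzyme in purified wild-type organelles.

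Her first experiment should therefore compare both promoters in wild-type protoplasts, with each location reported under the promoter that revealed it.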